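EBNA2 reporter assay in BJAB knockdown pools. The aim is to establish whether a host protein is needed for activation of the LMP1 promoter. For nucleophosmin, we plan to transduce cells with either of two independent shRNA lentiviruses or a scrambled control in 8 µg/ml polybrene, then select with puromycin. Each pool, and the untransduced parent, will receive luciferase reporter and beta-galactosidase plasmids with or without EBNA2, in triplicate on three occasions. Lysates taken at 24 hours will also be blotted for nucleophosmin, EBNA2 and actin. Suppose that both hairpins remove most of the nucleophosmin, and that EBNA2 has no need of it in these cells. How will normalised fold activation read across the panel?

Fold activation should be about the same in the parent, the scrambled pool and both knockdown pools. EBNA2 will raise LMP1 reporter activity well above baseline in each, with differences within ordinary experimental scatter. The blots should show much less nucleophosmin in the two knockdowns, with comparable EBNA2 and actin.

This follows because removing a protein that EBNA2 does not need leaves its activation of the promoter intact. Might the hairpins lower activation anyway, through off-target silencing or poor cell health? General effects on transfection or expression are largely divided out, first by beta-galactosidase and then by each pool's own baseline without EBNA2. The scrambled pool also shares the virus, polybrene and selection. A false dependence would require both unrelated hairpins to impair EBNA2 activity selectively, which is unlikely, and an off-target effect of just one would show up as disagreement between them.

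Raw counts may be lower if the knockdown cells grow more slowly, but fold activation should remain near 100% of the scrambled value across the panel.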